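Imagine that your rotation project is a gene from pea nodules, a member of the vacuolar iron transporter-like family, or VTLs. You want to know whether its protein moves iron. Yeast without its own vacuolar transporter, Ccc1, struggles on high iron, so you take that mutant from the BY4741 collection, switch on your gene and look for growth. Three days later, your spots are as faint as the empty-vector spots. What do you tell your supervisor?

Say that you don't know yet. That plate tested your protein and its host together. The very same VTL can fail in BY4741 and rescue in DY150, which comes from W303. Would twenty more colonies help? No, because they're all BY4741.

So get DY150 Δccc1, put your plasmid in, remake your controls in DY150, and ask whether your gene beats empty vector on high iron. We have little evidence on how often the strains disagree, and this is how you find out for your protein. Next time, begin with DY150.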